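To catch rare bursts of firing, neuroscientists equip neurons with sensitive, slow calcium reporters. At high expression in the mouse dentate gyrus, these proteins themselves increase excitability, sometimes causing seizures that occasional checks miss. Any long-term reporter that engages a cell's machinery may shift the baseline, which is why our facility reviews constructs with booking requests like this one.

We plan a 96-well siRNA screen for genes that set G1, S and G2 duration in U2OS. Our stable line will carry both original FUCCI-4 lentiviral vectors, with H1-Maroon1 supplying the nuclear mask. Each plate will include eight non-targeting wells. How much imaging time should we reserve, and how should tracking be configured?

Your nuclear mask is also a chromatin protein, present in control wells as constantly as the sensor is in neurons. Here the reported effect is inhibitory: stable H1-Maroon1 can slow U2OS proliferation, though evidence is limited and the mechanism uncertain. You could schedule around an abnormal cycle and score genes that merely modify the reporter's burden.

Please delete H1-Maroon1 before packaging, as the other three reporters resolve all three phases. Exclude the brightest Cdt1/SLBP cells from your G1 sort, because they are frequently quiescent or senescent. Verify growth against parental cells, then reserve a roughly 64-hour pilot to set the screen's duration. Build masks from the three merged channels, and inspect tracks across divisions, where nuclei can be missed.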